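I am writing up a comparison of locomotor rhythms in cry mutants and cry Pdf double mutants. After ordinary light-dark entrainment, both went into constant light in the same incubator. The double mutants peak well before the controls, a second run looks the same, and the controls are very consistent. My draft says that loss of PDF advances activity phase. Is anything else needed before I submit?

You need to vary the brightness. Without both CRY and PDF, flies can peak early in bright light yet late in dim light, while cry controls stay nearly fixed. Repeats under the same lamp cannot expose this. Run both genotypes at roughly 30, 300 and 1,000 lux, and take fitted cosine peaks on day two, before mutant rhythms fade. At each level, calculate ((mutant − control + 12) mod 24) − 12 from the circular means. Keep your sentence only if the result is consistently negative. Otherwise, report each difference with its intensity.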